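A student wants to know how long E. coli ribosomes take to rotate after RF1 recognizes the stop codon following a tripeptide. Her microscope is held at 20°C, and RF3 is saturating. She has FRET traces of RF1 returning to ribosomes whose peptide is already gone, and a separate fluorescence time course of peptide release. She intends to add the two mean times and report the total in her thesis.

**1. Will her total describe a real termination event?**

No, it will probably be at least ten times too short. Newly terminating ribosomes behave as though a slow activation must precede rotation, giving a wait near 30 s here. Returning RF1 finds ribosomes that are already activated. Hydrolysis and peptide departure contribute only about 0.5 s.

**2. What should she record instead?**

She should start with complexes that still carry peptidyl-tRNA and film for six minutes at 10 frames per second. Dyes should last about 300 s, because bleaching hides long waits. Leaving out ribosome recycling factor lets her analyze first and later bindings separately on the same ribosomes.

**3. Would more RF3 or a warmer stage close the gap?**

Only warming would. At saturating RF3, the first wait is 1/ka + 1/k3, where ka is the activation rate and k3 is the rotation rate with RF3 bound, about 3 per second at 20°C. RF3 leaves ka unchanged, but at 30°C activation takes under a second. Its physical cause remains unknown.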